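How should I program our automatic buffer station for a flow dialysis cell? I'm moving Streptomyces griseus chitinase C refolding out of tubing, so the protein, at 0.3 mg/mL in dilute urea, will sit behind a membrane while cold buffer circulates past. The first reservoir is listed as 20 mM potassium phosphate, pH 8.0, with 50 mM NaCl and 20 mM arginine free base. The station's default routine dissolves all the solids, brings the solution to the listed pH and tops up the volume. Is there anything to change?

Yes, move the arginine to after the pH step. Have the station bring only the phosphate and salt to pH 8.0, then switch off acid dosing and add 3.48 g/L arginine free base. Log the reading on both sides of that addition. It will climb to roughly 10–10.5, because 20 mM phosphate is too weak to hold it.

The default routine would treat that rise as an error and cancel it. For this chitinase, however, the high pH is part of what keeps the refolding protein from aggregating, so expect a reservoir brought back to 8 to lose its protective effect even though all the arginine is still there. This is practical experience with no known threshold pH, so don't program a compromise such as 9.

Check that nobody loads arginine hydrochloride, which gives no rise, and disable any pH feedback on the circulating reservoir. After folding, you can switch the feed to plain pH 8 phosphate. Save the routine as "phosphate to pH 8.0, add arginine base, record pH, no further adjustment".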